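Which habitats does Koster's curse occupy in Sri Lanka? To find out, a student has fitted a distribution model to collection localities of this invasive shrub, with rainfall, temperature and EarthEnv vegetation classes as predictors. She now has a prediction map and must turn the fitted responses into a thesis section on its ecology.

Each class score pools several maps, reflecting both cover and agreement. Unanimous maps of uniform land concentrate the score in one class, while conflicting maps spread it thinly. Records from conflicting pixels can therefore make suitability fall with almost every class.

Spreading also lowers the peak, which gives the diagnostic C = max(all land class scores), including unmodelled classes and excluding open water. Map C against suitability and compare presences with background. If suitable sites have low C, infer neither avoidance nor edge habitat, since real mixture, inadequate classes and errors all flatten the peak.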